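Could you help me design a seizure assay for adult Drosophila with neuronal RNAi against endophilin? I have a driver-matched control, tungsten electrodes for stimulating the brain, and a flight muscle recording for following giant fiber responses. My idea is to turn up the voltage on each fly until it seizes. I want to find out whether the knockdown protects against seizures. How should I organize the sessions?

Build the sessions around two schedules, because one can give a misleading impression of protection. With pan-neuronal AP-2µ knockdown, few flies seize when stepped from 5 to 30 V, but most do when stepped from 20 V. The schedule is probably responsible, though that is not established. Starting low adds weak trains, time mounted and monitoring pulses together. The gap varies with genotype, so test both your knockdown and its control.

1. Within each session, randomly assign fresh flies of each genotype to two groups.
2. Give one group 5, 10, 15, 20, 25 and 30 V. Give the other 20, 25 and 30 V.
3. Leave five minutes between trains, use the same monitoring settings, and stop at the first seizure.
4. Compare the fraction seizing by 30 V. Fixed thresholds predict the same fraction on both ladders.
5. Report first-seizure voltage separately, for low-start responders only.

If the ladders agree within each genotype, compare the genotypes as usual. If more flies seize with the high start, describe the result as dependent on the schedule, and do not enter low-start non-responders as having thresholds above 30 V.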